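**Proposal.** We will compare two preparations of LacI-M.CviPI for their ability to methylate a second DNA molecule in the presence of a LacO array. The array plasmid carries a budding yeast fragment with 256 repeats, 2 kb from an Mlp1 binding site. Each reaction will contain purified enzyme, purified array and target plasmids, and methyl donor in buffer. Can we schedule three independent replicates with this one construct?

**Review.** The probe is close to an attachment sequence, which raises the question of whether it can move enough to meet its targets. In yeast nuclei, this spacing from a pore site costs most long-distance contacts, probably because the anchored chromatin is confined. Replication would not repair such a loss.

Confinement, though, needs something to hold the DNA. Your tubes contain no pores, nuclear envelope or Mlp1, so the binding site is simply another stretch of a freely diffusing plasmid. Its distance from the array imposes no tether.

Schedule the three replicates with the construct as it stands. Run both preparations side by side each time, at matched enzyme and DNA concentrations, with the usual array-free control.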